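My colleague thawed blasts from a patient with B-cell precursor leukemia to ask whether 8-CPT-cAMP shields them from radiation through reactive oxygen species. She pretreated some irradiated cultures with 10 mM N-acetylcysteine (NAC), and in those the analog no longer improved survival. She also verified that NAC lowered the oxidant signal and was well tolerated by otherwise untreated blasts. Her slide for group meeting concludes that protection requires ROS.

Neither control supports the slide's conclusion. NAC and 8-CPT-cAMP together can drive such blasts into apoptosis with no irradiation at all, so the apparent reversal may simply be added killing. A lower oxidant signal does not settle this, since ascorbate also scavenges without making the analog lethal. She should repeat the work after an hour in 100 μM ascorbate, running vehicle, each compound and both, with and without radiation. Only if the unirradiated pair is tolerated, and ROS is suppressed, should she ask whether protection has shrunk.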